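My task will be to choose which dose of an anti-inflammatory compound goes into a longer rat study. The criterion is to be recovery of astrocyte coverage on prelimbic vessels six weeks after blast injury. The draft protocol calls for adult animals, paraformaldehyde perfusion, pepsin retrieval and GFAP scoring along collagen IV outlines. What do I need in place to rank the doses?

My ranking depends on which vessel segments get scored. In this preparation, GFAP-rich stretches very often show little or no collagen IV, in uninjured rats too, and pepsin doesn't prevent that. I would be ranking doses on whatever happened to stain. The size and direction of any bias are unsettled, so I can't apply a correction or assume it cancels between groups.

I'll need pilot sections from every arm, stained for GFAP, collagen IV and an endothelial marker that stays continuous through digestion. I'll collect z-stacks and see how often collagen drops out of GFAP-rich versus GFAP-poor segments of similar diameter and depth.

If it drops out, my first move is an independent mask. Mouse tissue makes me wary of tomato lectin, which leaves vessels unlabeled, and fluorescent gelatin, which makes staining patchy and cuts GFAP-positive area. Cold-perfused fluorescent dextran–acrylamide avoids both problems in mice, but I'd have to verify it in our rats against the endothelial marker and conventionally fixed GFAP controls.

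A cast goes in at perfusion, so I'll schedule the pilot before the main cohort and rank doses with the mask that passes.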